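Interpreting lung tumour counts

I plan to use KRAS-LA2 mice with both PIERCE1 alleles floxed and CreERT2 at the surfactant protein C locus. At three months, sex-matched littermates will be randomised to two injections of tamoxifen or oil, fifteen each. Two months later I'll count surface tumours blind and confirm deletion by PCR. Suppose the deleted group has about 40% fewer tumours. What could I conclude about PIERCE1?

Let's draw the timeline first. In KRAS-LA2 mice the oncogene activates by spontaneous recombination, independently of Cre, and lesions appear within weeks of birth. By three months we already have many tumours, mostly expressing surfactant protein C, so we are deleting PIERCE1 in existing lesions as well as normal type II cells. A surface count then tells us how many have reached or kept a visible size.

Next we notice that only one arm gets tamoxifen, which acts on oestrogen receptors and can influence lung tumour growth. Could it give us the whole result? Two injections would have to remove, or hold below visible size, four tumours in ten as counted two months later. The drug lingers for days to a few weeks, but its antitumour action is mainly cytostatic and depends on sustained dosing, and these tumours are driven by KRAS. We might get a brief slowing, but a lasting 40% deficit is unlikely. A short pulse of Cre activity can also damage DNA, though it too is unlikely to clear so many lesions. Tamoxifen-treated KRAS-LA2 mice carrying CreERT2 and wild-type PIERCE1 would formally test both possibilities.

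We should also ask whether two injections delete the gene everywhere. Probably some tumour cells escape, and there may be a little recombination in the oil group. Both would shrink the difference, so neither explains our result. Running the PCR on dissected tumours will tell us more than whole lung, especially if the survivors tend to retain an intact allele.

So we can reasonably conclude that PIERCE1 in surfactant protein C-expressing cells supports the growth or persistence of KRAS-driven lung tumours, and that removing it in adulthood lowers the visible burden. We haven't shown a role in initiation, or that tumours regress. Tumour sizes and sections stained for proliferation and apoptosis would help separate slower growth from loss.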